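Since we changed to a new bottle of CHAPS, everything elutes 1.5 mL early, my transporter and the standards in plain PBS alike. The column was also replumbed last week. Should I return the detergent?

No, keep it. Standards in plain PBS never see the CHAPS, so the replumbing is the likely cause. The same shift for every peak points to a change in the volume between injection and detection, or in where the software sets zero.

Check these in order:

- Compare the flow path with the old one. Shorter or narrower tubing, or a bypassed valve or other component, makes everything appear earlier. For scale, a metre of 1 mm bore tubing holds about 0.8 mL, so look for a substantial change.
- Check the injection mark, loop and method. A smaller loop or a different zero point can shift the whole trace.
- Look for a gap above the bed or a lowered adaptor, and confirm it's the same column. If the bed has compressed and peaks have broadened, it may need repacking or replacing.
- Collect and weigh five minutes of flow. A pump delivering too much would shift late peaks more than early ones.

The quickest test is to replace the column with a union and inject 1% acetone, which gives you the system volume. Then repeat through the column to check peak shape.

If peaks are sharp and their spacing is unchanged, just recalibrate and carry on. Update the detector-to-collector delay volume too if that tubing changed, or your fractions won't match the trace.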